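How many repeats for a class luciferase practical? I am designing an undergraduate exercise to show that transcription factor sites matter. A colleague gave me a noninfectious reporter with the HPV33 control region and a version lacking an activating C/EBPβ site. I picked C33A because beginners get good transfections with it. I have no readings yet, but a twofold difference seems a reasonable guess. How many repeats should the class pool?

Settle the cell line first, because your students could pool any number of repeats and still see two equal bars. Mutations of this kind tend to do little in C33A, while costing roughly fourfold in HeLa and up to that in keratinocytes or U2OS. One unproven explanation is that C33A largely lacks BRM and BRG1, the SWI/SNF ATPases that help C/EBPβ switch genes on.

Published experience is mixed, and support for HPV33 in keratinocytes and U2OS is particularly thin, so rehearse before term starts.

Begin by looking up or blotting BRM and BRG1 in your available lines. Check C/EBPβ as well, since cells richer in the activating LAP form than the inhibitory LIP form may respond more strongly.

Next, transfect your pair into HeLa and C33A in parallel, and into primary keratinocytes if someone can spare them. Borrow a proven activating-site mutant with its wild-type partner to show which cells are suitable. Do not substitute a LAP overexpression well. That can light up even in C33A, possibly by an indirect route. Relief of repression at another site is equally uninformative about activation.

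Use 25, 50, 100 and 200 ng of reporter in 96-well format with an unchanging amount of normalizer. Your result for each line is the mutant's area under the normalized dose curve as a fraction of the wild type's.

Now you can calculate repeats, line by line: n ≈ 8(s/d)² + 2 gives 80% power in a two-sided 5% test. Take s from the standard deviation of your rehearsal log2 ratios, and let d be the log2 difference you want to detect. If s were 1 and you sought fourfold, you would need four independent experiments.

C33A could make a nice contrast. Have students set an equivalence margin in advance and compare their 90% confidence interval with it. If it fits inside, HeLa shows the drop, and a gel shift confirms lost binding, they have demonstrated cell-type dependence.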